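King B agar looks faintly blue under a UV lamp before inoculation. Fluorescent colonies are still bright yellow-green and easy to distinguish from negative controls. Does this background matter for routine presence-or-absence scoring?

No, that background doesn't matter for presence-or-absence scoring. Uninoculated King B normally has a faint blue glow under UV, largely from the peptone, and plastic dishes can add a little. Bright yellow-green colonies that stand out from your negative controls are exactly what you want, so carry on.

Read the plates at a consistent age, usually 24 to 48 hours, under the same lamp at about 365 nm, with a known positive and negative alongside. If an isolate is borderline, give it another day or two before calling it negative, since some strains make pigment slowly.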